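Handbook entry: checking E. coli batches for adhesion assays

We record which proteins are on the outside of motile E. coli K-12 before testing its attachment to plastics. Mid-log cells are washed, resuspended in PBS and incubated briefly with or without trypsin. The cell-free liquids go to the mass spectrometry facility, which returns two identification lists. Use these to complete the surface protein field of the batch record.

These cells have working flagellar export and spend only minutes in fresh buffer. Soluble FlgM may consequently appear only with trypsin, so subtracting the control could wrongly put it on the surface.

1. Start with 2 µg/mL trypsin for 15 minutes at 37°C beside an untreated tube, because brief exposure limits damage.
2. Remove the cells and digest both liquids with fresh trypsin for about 20 hours, so that digestion is matched.
3. Classify hits as surface-anchored, secreted or cytoplasmic before comparing lists. This is the essential step, because protease can change the release or recovery of unanchored proteins.
4. Enter trypsin-only secreted proteins under "protease-dependent recovery", since their detection does not establish location.
5. Compare them with ribosomal proteins and elongation factor Tu in each tube, because tracking these markers suggests lysis.
6. Check doubtful cases with pellet and supernatant immunoblots, inactivated trypsin, or intact protein spiked in before cell removal. These test release, cleavage dependence and handling loss, respectively. The E. coli expectation is inferred from limited Salmonella evidence.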